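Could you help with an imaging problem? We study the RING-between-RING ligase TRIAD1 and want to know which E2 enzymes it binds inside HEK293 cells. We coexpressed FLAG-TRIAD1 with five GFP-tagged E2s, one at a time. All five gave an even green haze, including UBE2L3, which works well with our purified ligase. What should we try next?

Make both partners multivalent, because brief contacts can leave a genuine GFP-tagged partner diffuse. Self-associating tags strengthen weak recruitment, which is also how they bring inactive Parkin to phospho-ubiquitin on depolarized mitochondria.

Fuse oligomeric Ash to TRIAD1 with its catalytic cysteine changed to alanine, blocking ubiquitin transfer. Coexpress each E2 fused to tetrameric Azami-Green, keeping its own cysteine because loaded ubiquitin stabilizes binding. Look for foci that are absent with Azami-Green alone or binding-defective UBE2L3 F63R. Read these as binding only, since TRIAD1 binds E2 even while autoinhibited.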